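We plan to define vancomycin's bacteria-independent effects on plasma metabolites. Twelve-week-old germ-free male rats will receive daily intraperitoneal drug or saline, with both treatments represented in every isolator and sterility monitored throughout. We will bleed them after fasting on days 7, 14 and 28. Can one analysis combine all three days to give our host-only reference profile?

Isolator differences would ordinarily worry me, but each houses both treatments.

A reference assumed to lack an effect may already carry it, and then conceals it in later comparisons. Malaria parasites with a switchable transport protein can be impaired even when it is switched on, possibly through incomplete expression, so switching it off seems harmless.

Similarly, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid in ordinary rats, possibly by reaching their intestinal bacteria. That explanation requires bacteria, and your rats have none. Wherever the drug travels, the changes you measure cannot come from disturbing a microbiota.

Combine the days as usual. Fit log concentrations with treatment, day and isolator as fixed effects and animal as a random effect, and report drug versus saline as the bacteria-independent profile of these rats.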